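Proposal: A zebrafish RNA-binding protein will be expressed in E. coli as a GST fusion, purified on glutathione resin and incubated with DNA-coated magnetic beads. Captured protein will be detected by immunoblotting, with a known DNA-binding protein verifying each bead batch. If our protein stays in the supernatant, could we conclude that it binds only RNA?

Review: Readers will first wonder whether the beads work, which your positive control settles. That control, however, is a separate preparation, and never meets the impurities in the test sample. A sample's own contents can silence an assay while the control performs perfectly. Extracts of sheep nasal swabs, for example, can inhibit PCR so strongly that animals carrying a bacterium appear clear.

Your fusion may arrive loaded with bacterial RNA, ignore the beads, and be wrongly classed as unable to bind DNA. Evidence for this comes from gel shifts of very few proteins, so it is only a possibility here. Still, RNA can withstand even boiling in SDS, gel purification and electro-elution alongside a protein, and mask its DNA binding, probably by competing for the same surface.

Please add a comparison of mock-treated protein with protein preincubated with RNases A and T1 for 30 minutes at 37°C, plus DNA beads with RNase and your known binder, to check that the enzyme does not block capture. A negative is worth interpreting only if the treated protein is soluble, shows no RNA on a gel, and has an A260/280 around 0.5–0.7 once digestion products are removed. If RNase precipitates it or leaves RNA, try anion exchange or on-column urea washes with refolding.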